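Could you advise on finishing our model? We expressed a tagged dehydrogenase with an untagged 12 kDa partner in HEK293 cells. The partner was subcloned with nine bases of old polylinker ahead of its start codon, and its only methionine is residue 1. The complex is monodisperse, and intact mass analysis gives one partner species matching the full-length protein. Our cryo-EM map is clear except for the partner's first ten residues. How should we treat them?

Treat them as unresolved and probably mobile. Inherited bases become a concern when they may divert initiation to an early internal methionine, producing a shortened subunit that assembles and merely looks flexible. Your partner has no such methionine, and its measured mass shows that the terminus is present, so recloning and a truncation control are unnecessary here. Build from the first residue with convincing density, leave the preceding ten unmodeled, and retain the complete sequence in the deposition. Then refine and validate as usual, mentioning the mass result in your description.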